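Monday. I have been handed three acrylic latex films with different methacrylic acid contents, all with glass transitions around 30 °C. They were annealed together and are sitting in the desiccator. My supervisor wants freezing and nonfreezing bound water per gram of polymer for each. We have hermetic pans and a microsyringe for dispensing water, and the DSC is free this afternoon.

I should book next Monday instead. Water dispensed onto dry film probably cannot penetrate in an afternoon, even with thermal cycling. I could miss the freezing bound peak entirely and underestimate total bound water by up to half.

Today I will weigh dry pieces and immerse them in plenty of deionized water for seven days, weighing spares daily. Only then will I weigh, seal and scan them. If the spares are still gaining, I will label the results as seven-day values. If cooling shows nothing near −45 °C, I will soak longer before recording zero.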